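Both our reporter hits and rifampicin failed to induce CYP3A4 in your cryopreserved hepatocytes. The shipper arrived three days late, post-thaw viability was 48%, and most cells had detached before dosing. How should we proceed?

Repeat the experiment with a fresh shipment, and treat the hits as untested. With rifampicin failing and most of the monolayer gone, this run says nothing about them.

The cells most likely warmed in transit. Send the supplier the delivery dates, viability count, photographs and any temperature log, and request replacement vials from a plateable, induction-qualified lot. Other vials in that shipper are probably damaged too. If the log shows that it stayed below about minus 150 °C, look next at thawing technique, then at the plates and medium.

Move the replacements into vapour-phase nitrogen on arrival, and try one vial before committing your compounds. Thaw at 37 °C for no more than two minutes, tip into warm recovery medium, and spin as the lot sheet directs, typically at 100 g for ten minutes. Resuspend by gentle rocking, since hepatocytes tolerate pipetting poorly. You want at least 80% viability. Seed on collagen I at the recommended density, usually around 350,000 to 400,000 viable cells per well in a 24-well plate, and spread them with crosswise movements, because swirling piles them in the centre. Low viability after a sound delivery points to the thaw, whereas good viability with poor attachment points to the coating, medium or lot.

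Change the medium after four to six hours, add a matrix overlay, and dose a day or two later, provided the monolayer is roughly 80% confluent or better. Treat for 48 to 72 hours with daily renewal, using 10 µM rifampicin, a matched 0.1% DMSO vehicle and at least three concentrations of each hit in triplicate. Measure CYP3A4 mRNA alongside viability, since enzyme inhibition can hide induction in an activity assay. Look for at least sixfold induction with rifampicin before trusting a negative.

If replacements will take too long, differentiated HepaRG cells are a good way to rank the hits in the meantime.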